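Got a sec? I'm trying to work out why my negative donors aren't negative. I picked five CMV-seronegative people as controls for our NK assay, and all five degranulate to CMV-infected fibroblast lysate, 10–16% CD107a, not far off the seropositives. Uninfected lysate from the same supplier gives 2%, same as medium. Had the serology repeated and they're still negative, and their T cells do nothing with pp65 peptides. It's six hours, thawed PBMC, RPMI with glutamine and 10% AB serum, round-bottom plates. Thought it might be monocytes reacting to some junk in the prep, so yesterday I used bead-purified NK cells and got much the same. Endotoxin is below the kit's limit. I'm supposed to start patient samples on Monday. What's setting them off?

My bet is the AB serum. Pooled human serum almost always contains anti-CMV IgG, which would bind the infected lysate and trigger anyone's NK cells through CD16, whatever their own serostatus. The size of this effect varies between assays, so check it in yours.

Before Monday, run two negatives and a positive against both lysates in your current serum, in FBS, and in CMV-seronegative or IgG-depleted serum. Depleting your own lot with protein G gives the closest match. If I'm right, only the current serum will give the response, with CD16 dimming alongside. Get that lot tested for CMV IgG too. If the response survives in FBS, suspect direct activation by the lysate, and titrate it or try another prep.

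Expect your seropositives to fall as well. For patients, use FBS plus 1–5% heat-inactivated autologous plasma to measure their own antibody-driven response, or one fixed seropositive pool to compare their NK cells.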